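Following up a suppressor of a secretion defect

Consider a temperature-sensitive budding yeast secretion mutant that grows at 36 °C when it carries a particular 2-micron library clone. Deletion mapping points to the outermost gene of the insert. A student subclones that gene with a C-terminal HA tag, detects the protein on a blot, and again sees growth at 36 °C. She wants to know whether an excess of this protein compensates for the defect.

Rescue by a tagged subclone is commonly accepted as confirmation, but it can repeat an artifact. An insert that ends inside a gene gives the protein a vector-encoded tail. HA also adds a tail, so both plasmids may suppress through an altered end.

Sequence both junctions and translate any frame entering the vector to its first stop. Then put the full-length, untagged wild-type gene, with its native promoter and 3′ UTR, into the same vector. Plate it alongside both plasmids and empty vector. Infer dosage suppression only if it rescues comparably.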